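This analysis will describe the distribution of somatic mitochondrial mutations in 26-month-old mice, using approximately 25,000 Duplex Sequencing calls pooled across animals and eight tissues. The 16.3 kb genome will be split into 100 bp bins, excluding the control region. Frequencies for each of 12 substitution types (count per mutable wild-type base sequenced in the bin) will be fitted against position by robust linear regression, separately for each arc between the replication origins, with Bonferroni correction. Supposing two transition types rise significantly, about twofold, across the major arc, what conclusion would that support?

The result would support a real positional gradient in the accumulation of those two transitions across the major arc in aged mice. Uneven base composition could tilt raw counts, but each count here is divided by the relevant mutable bases sequenced in that bin. Randomly placed mutations would therefore give a flat line, with composition affecting only the precision of each point.

With about 25,000 calls over roughly 150 bins, common transitions should contribute tens of events per bin, ample for resolving a twofold rise. Robust regression limits the influence of isolated hotspots, and Bonferroni correction accounts for the multiple fits.

If the changes are G→A and T→C on the light strand, rising from the light-strand origin towards the heavy-strand origin, they will be read as consistent with strand-asynchronous replication. The parental heavy strand stays single-stranded longest near the heavy-strand origin, allowing more deamination of its cytosines and adenines. The gradient will be reported as a finding for the pooled tissues, with replication-linked deamination as its likely explanation.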